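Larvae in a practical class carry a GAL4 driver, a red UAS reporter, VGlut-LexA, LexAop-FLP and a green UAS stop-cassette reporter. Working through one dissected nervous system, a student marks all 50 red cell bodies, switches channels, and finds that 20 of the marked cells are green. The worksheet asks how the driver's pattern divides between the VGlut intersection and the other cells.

Question 1. When does comparing an intersection count with a parent count mislead?

It misleads when the intersection includes cells outside the counted parent, as can happen when the counts come from different genotypes and reporters.

Question 2. Could that affect this count?

It could not. The student scored green only among red cells already marked in the same specimen, so all 20 belong to the 50.

Question 3. What should the student report?

In this larva, the intersection labels 20/50, or 40%, of the red pattern, leaving 50 − 20, or 30, other cells.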